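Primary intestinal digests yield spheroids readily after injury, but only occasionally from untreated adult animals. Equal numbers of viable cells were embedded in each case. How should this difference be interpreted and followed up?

Injury probably raises the fraction of cells ready to grow when embedded, by inducing a fetal-like, YAP-dependent regenerative state. But direct embedding can miss founders in uninjured tissue. Collagenase/dispase digests of post-EDTA mouse small intestine yield spheroids much more reliably if cells first attach on top of gel, possibly because spreading mimics injury.

Equal viable counts also don't mean equal epithelial input: injury changes the cell mixture and how readily fragments are released. It also activates fibroblasts, whose Wnts and prostaglandin E2 promote spheroids. The occasional untreated success could reflect rare resident founders or unnoticed inflammation.

I'd first split each digest, since the benefit is uncertain in other preparations. Embed half, and seed half in liquid medium onto set Matrigel for an hour at 37°C, then remove the liquid and cover with gel. Include 10 µM Y-27632 in both. Use at least four or five animals per group, score at day seven, and treat the animal as the replicate. If untreated cultures catch up, the gap depended on plating.

Otherwise, sort live EpCAM-positive, CD45-negative cells from the same region in both groups and plate a dilution series, roughly 100 to 10,000 per well. Include a Wnt-supplemented condition to confirm that both preparations can grow. If the difference persists, it is carried by the epithelium. If it disappears, suspect input composition or stromal support, and cross each epithelium with injured or untreated stroma. If sorting kills growth altogether, use counted epithelial fragments.

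Then check Ly6a, Clu and Tacstd2 against Lgr5 and Olfm4 in fresh isolates, since culture itself induces regenerative genes, and passage the spheroids to see whether they persist or revert to budding. Distinguishing expansion of a resident population from reprogramming requires lineage labelling before injury.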